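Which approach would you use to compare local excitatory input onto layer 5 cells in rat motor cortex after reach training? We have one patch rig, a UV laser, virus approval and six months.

I would use laser scanning photostimulation with caged glutamate, recording from retrogradely labelled corticospinal neurons. It surveys input from every layer with equipment you largely have, provided the laser can be scanned and shuttered.

1. Spend the first two months establishing mapping and labelling. Inject retrobeads into the cervical cord around C6 to C8 before training, since comparing a defined projection class removes much of the variability in layer 5.
2. Train staggered cohorts for 10 to 14 days, alongside food-restricted, handled controls. Slice the forelimb area opposite the reaching paw at a fixed interval, such as one day after training, and record blind.
3. Cut 300 µm slices, using an NMDG recovery protocol for adult tissue. Map at room temperature in 200 µM MNI-glutamate, with 4 mM calcium, 4 mM magnesium and 5 µM CPP to limit polysynaptic activity.
4. Hold cells near −70 mV and use a 16 by 16 grid at 100 to 125 µm spacing, starting with 1 ms flashes of about 20 mW at the specimen. Average three maps, excluding direct responses.
5. Record loose-patch excitation profiles in both groups, because a change in presynaptic excitability could masquerade as stronger connections. So could weaker inhibition, since each flash also fires parvalbumin (PV) interneurons, which may stop nearby excitatory cells from spiking. This is untested in rat motor cortex, but if the profiles differ and you can target PV cells, check by mapping with and without halorhodopsin silencing around each flash.

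Plan provisionally on eight rats per group and three to five cells each, refine that from pilot variance, and analyse with animal as a random effect. Keep the last month for analysis and repeats.

Channelrhodopsin is the better choice if your question concerns one defined source, such as layer 2/3, or if you cannot scan the laser. Allow three to four weeks for expression, and expect variable expression and infected layer 5 cells to complicate the comparison. Paired recordings are better for unitary strength and connection probability, but are slow on one rig.

Record soma depth for every cell and match it between groups, as layer 2/3 input changes steeply across layer 5B.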